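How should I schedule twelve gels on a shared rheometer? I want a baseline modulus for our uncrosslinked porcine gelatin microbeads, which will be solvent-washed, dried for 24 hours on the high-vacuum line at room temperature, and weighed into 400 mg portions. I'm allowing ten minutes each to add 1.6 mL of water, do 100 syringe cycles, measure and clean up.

That timetable assumes a dry solid is ready to work the moment it meets liquid. Drying can change how readily a powder wets, however, and a brisk procedure then records a late start as a poor result.

Your beads must hydrate before shear can bond them, so the early cycles would probably achieve little. All twelve gels could agree nicely on a misleadingly low baseline.

Even at room temperature, high vacuum makes gelatin beads slower to hydrate and gel. To keep your schedule, dry them instead in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and confirm stable mass. If you keep the vacuum line, give each portion an hour in water before mixing. Wet the first an hour before your two-hour booking, and another every ten minutes, so that all twelve rest equally.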